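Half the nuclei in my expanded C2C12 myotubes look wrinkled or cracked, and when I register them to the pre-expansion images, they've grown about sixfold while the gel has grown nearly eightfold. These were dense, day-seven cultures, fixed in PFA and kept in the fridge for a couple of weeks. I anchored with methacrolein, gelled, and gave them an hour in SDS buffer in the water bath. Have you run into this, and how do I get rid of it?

This is a recognised pattern, and it usually means incomplete homogenisation. Dense myotubes are packed with myofibrils and matrix, and an hour in SDS probably leaves the nuclei restrained, so they buckle or tear as the gel swells. Storage may have added crosslinking, especially if they sat in PFA.

Cut a gel from a spare coverslip into pieces and denature for one, two and four hours at 95 °C in plenty of preheated buffer (200 mM SDS, 200 mM NaCl, 50 mM Tris, pH 9). Check the temperature inside the tube. Stain with DAPI and take the shortest time that gives smooth nuclei expanding within about 10% of the gel. Digest another piece overnight with proteinase K at 8 U/ml. If only that works, protein is still holding them, and staining before gelation followed by digestion is your fallback.

For new cultures, fix for 10 minutes in 4% PFA, quench with glycine and embed within a day or two. If nuclei still lag and you anchor as a separate step, try 0.1% methacrolein for 7 to 10 minutes at 37 °C alongside your usual time. Longer anchoring can restrain dense structures such as centrioles, though myonuclei may behave differently. If damage is confined to the thickest patches, suspect poor monomer penetration and add a 30 minute cold soak without initiator. Expanding through decreasing PBS concentrations is also gentler.

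Do check the same nuclei in your pre-expansion images, because myonuclei often have real folds. The cracks and the expansion shortfall are what need fixing.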